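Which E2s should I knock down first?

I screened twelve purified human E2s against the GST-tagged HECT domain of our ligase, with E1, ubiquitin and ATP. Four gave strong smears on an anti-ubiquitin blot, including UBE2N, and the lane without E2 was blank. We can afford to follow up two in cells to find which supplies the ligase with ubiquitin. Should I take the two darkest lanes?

Best answer: Validate the hits before ranking them. A truncated HECT ligase can smear with an E2 that cannot carry ubiquitin, despite a blank no-E2 lane. How often is unknown, so check yours. Charge each E2 without ligase or partner, looking for a band about 8.5 kDa higher that disappears on reduction. Then rescreen beside equal amounts of folded catalytic Cys-to-Ala mutants. Prioritize E2s that charge and whose smears need that cysteine. Run UBE2N's ligase reactions with and without its variant partner, and look for monoubiquitination and free chains before discarding it.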